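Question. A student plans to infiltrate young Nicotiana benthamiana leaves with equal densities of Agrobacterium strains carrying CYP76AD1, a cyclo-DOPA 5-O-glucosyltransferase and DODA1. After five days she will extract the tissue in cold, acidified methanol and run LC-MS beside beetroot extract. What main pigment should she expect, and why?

Model answer. The product belongs to a family of isomers, and compounds that share a mass are easily recorded as the best-known one. That misleads when a different isomer is actually being made. With CYP76AD1 and DODA1 alone, these leaves appear to make mainly gomphrenin I, probably through host glucosylation at position 6. It mimics betanin's mass and colour, so identification then requires both standards.

This mixture, however, supplies an enzyme that places glucose at position 5. With the pathway complete, the leaves make betanin and essentially no gomphrenin I. She should expect betanin, with m/z 551.15 and the retention time of beetroot's main red pigment. Her planned comparison is sufficient.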